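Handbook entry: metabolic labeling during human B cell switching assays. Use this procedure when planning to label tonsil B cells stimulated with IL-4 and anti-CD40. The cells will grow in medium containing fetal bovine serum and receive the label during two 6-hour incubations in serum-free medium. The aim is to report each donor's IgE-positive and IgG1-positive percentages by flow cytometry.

1. Check the labeling medium before comparing donors. In mouse splenic B cells grown in 15% fetal bovine serum, two such incubations lower IgE switching because serum supplies glucocorticoid activity. Neither the loss nor its rescue is established for human cells.
2. Split one stimulated culture. Put half through the planned serum-free incubations and half through identical washes and incubations with serum, so that only serum differs.
3. Compare the final IgE-positive fractions. A consistent drop without serum means your assay is affected. IgG1 cannot settle this, since it barely moves in mouse cultures that lose IgE.
4. If IgE drops, try the mouse remedy during both incubations: 2% B-27, or 100 ng/mL corticosterone or dexamethasone if labeling cannot tolerate added protein. Keep both stimuli present, then wash and return to serum.
5. Judge that remedy against the washed serum control. A rise with steroid alone does not prove withdrawal did harm, because steroid raises mouse IgE even in serum.
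6. Choose the medium from these comparisons, and use it for every donor.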